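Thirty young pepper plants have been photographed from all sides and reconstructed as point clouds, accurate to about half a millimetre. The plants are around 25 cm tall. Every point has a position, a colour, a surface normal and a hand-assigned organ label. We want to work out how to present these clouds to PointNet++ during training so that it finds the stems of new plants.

Reconstruction gives each point a position x, colour c and normal n. Thirty plants supply few layouts, so memorising x can fit the labels. Half-millimetre jitter leaves those layouts intact. Hiding them requires shape-destroying displacements, which stored c and n survive.

Therefore scale to unit height, compute normals, and train on (x + σε, c, n), redrawing standard Gaussian ε per coordinate at every load.

This mechanism is unproven, so compare σ = 0, 0.02, 0.04, 0.08 and 0.12 by stem F1 on unjittered validation plants, continuing upwards until it plateaus.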